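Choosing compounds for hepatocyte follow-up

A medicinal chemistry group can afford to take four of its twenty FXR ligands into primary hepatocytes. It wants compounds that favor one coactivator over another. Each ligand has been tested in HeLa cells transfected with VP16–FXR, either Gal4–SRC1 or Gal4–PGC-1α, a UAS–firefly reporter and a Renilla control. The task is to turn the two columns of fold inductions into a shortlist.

Before ranking, repeat the assay with and without RXRα fused to neither Gal4 nor VP16, titrating from about 5 ng per 96-well transfection at constant total DNA. Although Gal4 supplies DNA binding, FXR can still need its partner. Without added RXR, HeLa cells can miss PGC-1α recruitment even by potent agonists, and SRC1 recruitment by weaker ones, making compounds look falsely selective or inactive. Evidence is limited to one cell line, so pilot both coactivators with vehicle, a strong agonist and a weak agonist. Then retest and rank at the lowest RXR dose that responds reliably.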